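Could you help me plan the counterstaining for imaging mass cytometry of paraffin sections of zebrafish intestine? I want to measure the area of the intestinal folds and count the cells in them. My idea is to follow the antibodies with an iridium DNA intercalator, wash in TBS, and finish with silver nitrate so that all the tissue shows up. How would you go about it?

I would drop the silver. In paraffin sections of fixed cell pellets, that sequence produces flakes containing both metals, which can pass for sample. In intact intestine, it is a risk to check.

Scale good membrane and cytoplasmic channels to 0–1 between their 0.5th and 99.5th percentiles, average them, and confirm that the composite covers the folds. Add iridium for nuclei.

If silver proves essential, compare adjacent sections with iridium alone, silver alone after TBS, both with TBS between, and both with thorough water washes between. Overlay the metals, and use silver only under conditions that show no flakes.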